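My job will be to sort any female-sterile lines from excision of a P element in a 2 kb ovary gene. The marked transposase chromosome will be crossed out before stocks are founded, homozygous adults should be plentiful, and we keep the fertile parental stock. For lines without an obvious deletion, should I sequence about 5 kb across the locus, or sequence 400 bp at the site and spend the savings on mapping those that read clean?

Continued hopping is the obvious worry, but the stocks will have no transposase, so I can drop it.

What bothers me is that the cheaper option treats the place where DNA was broken as the only place where it could have changed. A cell closing a break may rework neighbouring sequence too, and probably sometimes leaves its only mistake there. A flawless join would then hide a damaged gene.

With P excisions, a line lacking any remnant can have just a few bases added or lost 1–2 kb from the site. The evidence is too thin to give me odds, but a 400 bp read would miss every such case. I would label a real allele a precise excision and set off to map a second mutation that doesn't exist.

I'll take the 5 kb option. The overlapping amplicons must cover the transcript, the promoter and at least 2 kb on either side, and I'll read them all regardless of band size. I'll compare homozygotes with the parental stock and our background strain, because the reference assembly can't tell me which differences are new. Even a tiny non-coding change stays a candidate if it is unique to the line and survives an independent PCR, with complementation and rescue to follow. Until then, a locally clean line goes in my records as "site intact, flanks unsequenced, cause of sterility undetermined".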